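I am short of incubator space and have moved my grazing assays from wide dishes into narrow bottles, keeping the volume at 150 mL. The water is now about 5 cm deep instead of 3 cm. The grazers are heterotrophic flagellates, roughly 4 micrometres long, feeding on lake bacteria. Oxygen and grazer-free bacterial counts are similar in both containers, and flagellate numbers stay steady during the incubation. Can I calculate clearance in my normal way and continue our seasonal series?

Yes, go ahead. The move would be a concern with cladocerans such as Daphnia, which swim more slowly and clear less as water depth rises relative to diameter, probably through the effort of climbing against gravity. Your grazers are microbes, swimming at Reynolds numbers far below one, where viscosity dominates and that effect is unlikely to apply.

Keep running grazer-free controls in the same bottles. Take the natural logarithm of final control density divided by final grazed density, multiply by 150 mL, and divide by total flagellate number and duration. Add those rates to your series.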